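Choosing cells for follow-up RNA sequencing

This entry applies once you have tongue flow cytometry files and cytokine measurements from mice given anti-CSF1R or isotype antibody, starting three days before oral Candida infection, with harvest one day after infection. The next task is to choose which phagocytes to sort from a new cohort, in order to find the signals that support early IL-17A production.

In acutely infected tongue, brief CSF1R blockade largely eliminates Langerin⁺ dendritic cells while leaving Langerin⁻ macrophage-like cells near control numbers.

1. Split live CD45⁺CD11c⁺MHCII⁺ events by Langerin and CD11b, because pooling obscures selective loss.
2. Check absolute counts against infected isotype controls, because evidence for this pattern is limited.
3. If it holds, prioritize Langerin⁺ cells, sorting with EpCAM as their surface marker. Collect Langerin⁻ cells too, since blockade might alter their function.
4. Avoid sorting "macrophages" by CD64 as in other organs, because tongue Langerin⁺ dendritic cells are also CD64-high.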